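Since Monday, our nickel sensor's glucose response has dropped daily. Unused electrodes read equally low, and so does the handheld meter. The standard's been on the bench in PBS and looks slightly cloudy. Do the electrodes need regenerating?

Probably not. Your glucose standard has most likely grown microbes, which are consuming the sugar. PBS has no preservative, and cloudiness with a daily decline fits that well. Unused electrodes and an independent meter both reading low point to the solution they share.

1. Discard the standard and any dilutions made from it, keeping a little for one comparison. Filtering it won't restore the lost glucose. Replace the PBS too if it is cloudy or has been standing open.

2. Make a fresh stock in a clean, preferably sterile bottle. For 100 mM, dissolve 1.80 g of anhydrous D-glucose, or 1.98 g of the monohydrate, and make up to 100 mL with purified water. Leave it for a few hours or overnight before checking it on the meter, because some enzyme strips respond only to the beta form and the anomers need time to equilibrate.

3. Compare old and fresh solutions at the same nominal concentration, around 5 mM for the meter and within your usual range for the sensor. A normal response to the fresh one settles it. Blood meters can be biased in plain buffer, so compare with earlier readings rather than expecting the exact value.

4. If the fresh standard also reads low on the sensor, remake the alkaline electrolyte and check the reference electrode. Only then try reconditioning, by cycling in 0.1 M NaOH from about 0 to 0.7 V against Ag/AgCl until the nickel peaks overlap.

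To prevent a repeat, pass the stock through a 0.2 µm filter into sterile tubes and refrigerate it for up to a few weeks, or freeze aliquots for longer storage. Make working dilutions daily, and add alkali only just before use, since glucose degrades in it.

Any samples calibrated against the old standard since Monday will have been overestimated, so rerun them if you can. The loss changed from day to day, which means a single correction factor won't rescue them.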